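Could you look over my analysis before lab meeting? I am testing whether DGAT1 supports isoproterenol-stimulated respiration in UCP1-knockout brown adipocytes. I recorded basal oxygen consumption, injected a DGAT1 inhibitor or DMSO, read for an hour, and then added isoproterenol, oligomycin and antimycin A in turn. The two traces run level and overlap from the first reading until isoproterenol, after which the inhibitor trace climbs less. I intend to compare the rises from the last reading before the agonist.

Your planned comparison is sound. The choice of starting point matters when an inhibitor moves resting respiration by itself, as thapsigargin can in adipocytes. A raised starting level then makes the response look smaller even if the peak is untouched. Your traces stay level through the inhibitor injection and the following hour, so the readings before and after the drug give the same answer.

I would proceed as follows.

1. For each well, subtract the last rate before isoproterenol from the peak rate.
2. Average those rises within each group, and calculate the sensitive fraction as 1 − (mean inhibitor rise / mean DMSO rise).
3. Repeat this for each independent culture, and show the spread beside the complete traces.
4. Check that oligomycin removes the stimulated respiration, as expected for an ATP-linked response.
5. Confirm that the inhibitor has not reduced cell number or viability.

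If those checks hold, you can tell the meeting that part of the response plausibly requires DGAT1, which would fit with ATP being spent on lipid cycling.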